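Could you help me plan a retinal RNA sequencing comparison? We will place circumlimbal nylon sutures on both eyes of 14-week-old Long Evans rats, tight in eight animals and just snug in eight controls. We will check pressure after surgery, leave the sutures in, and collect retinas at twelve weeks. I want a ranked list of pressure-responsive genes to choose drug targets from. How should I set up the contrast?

Your gene list depends most on whether the controls stay at normal pressure. In these rats, about half of snugly sutured eyes become persistently hypertensive within three to five weeks despite a normal surgical reading. They lose ganglion cells, so you would partly be comparing injured retina with injured retina and shrinking the differences you want to rank.

Change the control surgery so that you can see gaps between nylon and conjunctiva. This lowers the frequency of hypertension, but some eyes still develop it, so every sample needs a pressure history.

Accustom the rats to rebound tonometry on alternate days for a week and take a baseline. Measure two minutes after tying, then weekly, awake, between 10 am and noon. Decide now what qualifies a control. Having at least 80% of readings below 20 mmHg is workable, though milder rises could pass.

Allow spare control animals and freeze each retina separately. At week twelve, drop the control eyes that fail, then contrast the hypertensive group with the remaining controls, using the rat as the replicate.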